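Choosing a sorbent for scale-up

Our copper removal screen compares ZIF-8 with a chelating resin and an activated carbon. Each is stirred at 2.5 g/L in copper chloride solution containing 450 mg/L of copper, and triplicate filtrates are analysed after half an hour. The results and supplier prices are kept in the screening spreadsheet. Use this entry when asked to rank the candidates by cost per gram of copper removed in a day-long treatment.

Each screening value records what a solid held at one moment. ZIF-8 can load rapidly, transform, and then settle some 20–25% lower, which would raise its cost per gram removed by a quarter to a third. Experience varies between laboratories, so verify this before ranking.

1. Follow every candidate at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours, filtering promptly. Neither replication nor surplus sorbent excludes later release.
2. Plot dissolved copper before fitting. An upturn exceeding replicate scatter reveals release, which a pseudo-second-order model cannot represent.
3. Use several agreeing late points to calculate q = (initial concentration − late concentration) × volume/initial mass. Only retained copper counts as removed.
4. Compare diffraction before and after, and weigh and digest the solids to balance the metals. This establishes which material actually holds the copper.
5. Divide price per gram by q in mg/g, multiply by 1,000, and rank the results. Keep doses and contact times matched, because both affect uptake and could reverse a close ranking.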